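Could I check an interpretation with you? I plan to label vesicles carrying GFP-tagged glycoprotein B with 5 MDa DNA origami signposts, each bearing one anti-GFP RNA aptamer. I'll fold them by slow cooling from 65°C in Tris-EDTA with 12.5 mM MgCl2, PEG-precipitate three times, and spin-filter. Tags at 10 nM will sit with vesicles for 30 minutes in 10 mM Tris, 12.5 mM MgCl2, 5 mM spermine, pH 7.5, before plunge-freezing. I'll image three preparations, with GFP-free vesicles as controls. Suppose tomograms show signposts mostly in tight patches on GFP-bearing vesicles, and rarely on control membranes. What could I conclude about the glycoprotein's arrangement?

The scarcity of tags on control membranes suggests that attachment depends on GFP. To read a patch as a group of glycoproteins, though, each signpost must have bound independently, so I'm wondering whether they could have clumped first.

Origami at 10 nM in Tris and magnesium would normally stay dispersed, but you also have 5 mM spermine. With about four positive charges, spermine bridges DNA helices and can condense DNA at submillimolar concentrations in low salt. Your magnesium competes with it, but I wouldn't expect that to protect large DNA bundles against so much. Aggregation within 30 minutes is likely, and spin-filtering beforehand won't prevent it.

One aptamer binding one glycoprotein could then anchor a whole clump. GFP-free vesicles would stay mostly bare because they offer no anchor, and all three preparations would reproduce the same artefact.

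I'd drop the spermine, keep the magnesium, and image tags alone in both buffers. Once they're dispersed, repeat the labelling and check whether each signpost in a patch has its own post reaching the surface. Glycoprotein B spikes may also be visible directly in your tomograms, giving an independent view of their spacing.

As planned, you could conclude that the vesicles display accessible GFP-tagged glycoprotein, but you couldn't say that it is clustered. The patches could well be aggregated tags.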